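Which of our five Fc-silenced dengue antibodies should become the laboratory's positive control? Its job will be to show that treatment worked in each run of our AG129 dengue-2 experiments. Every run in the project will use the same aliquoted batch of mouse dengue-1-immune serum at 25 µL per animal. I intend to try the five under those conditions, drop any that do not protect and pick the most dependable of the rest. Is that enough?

Every run will use one serum batch at one dose, and you are selecting under exactly those conditions. That makes your plan sufficient.

Screening on a single serum misleads when the aim is to decide which antibodies have a future as treatments. Some Fc-silenced antibodies that leave these mice unprotected against a mouse serum will protect them against a human serum, so therapeutic screens should compare sera before eliminating anything. Your control will never face another serum. Success elsewhere could not make up for failure against your batch.

1. Write down the acceptance rule beforehand, including the observation period, humane endpoints and required survival. A positive control should protect nearly every animal, since a marginal one will cast doubt on sound runs.

2. Check each preparation's concentration and aggregation, and make sure enough is available for the whole project.

3. Randomize mice among the five candidates and a nonbinding antibody. Add a nonimmune-serum group to confirm that the infection is otherwise sublethal. Choose group sizes that can distinguish near-complete protection from the expected control outcome.

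4. Use the project's own virus stock, routes and timing. A workable arrangement is serum a day before infection and 20 µg of antibody intravenously a day after it.

5. Have someone unaware of the assignments record weight, clinical signs and survival. Accept the run only if the nonbinding group develops the expected disease and the nonimmune-serum group survives.

6. Remove candidates that miss your rule. Repeat the best one in an independent run, breaking ties by supply and storage stability.

7. Freeze single-use aliquots, and record the serum batch and dose for which the control is qualified.

Go ahead with your one batch, drop the failures from the control shortlist and adopt the antibody that protects most consistently.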